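The channel blocker TPPO is meant to reveal how much sodium enters a cell through TRPM5. In cultured stomach cells, however, a high dose raises the fluorescent sodium signal by itself, possibly through other channels. Added to a stimulus such as caffeine, it enlarges the signal, and TRPM5 wrongly appears uninvolved.

Endocytosis inhibitors are meant to reveal how DNA nanostructures enter cells. For unknown reasons, pretreatment can also reduce how many particles attach to the surface. A fall in internal signal then exaggerates how strongly entry was blocked.

These cases share an error of inference. Each treatment changes more than its intended target, and a two-way comparison assigns the whole change to that target.

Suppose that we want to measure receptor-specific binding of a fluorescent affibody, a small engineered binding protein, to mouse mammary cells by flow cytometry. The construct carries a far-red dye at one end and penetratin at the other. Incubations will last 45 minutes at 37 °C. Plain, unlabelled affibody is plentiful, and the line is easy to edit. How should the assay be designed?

The obvious design uses excess plain affibody as the blocker. The receptor is its intended target, while peptide-assisted sticking, like resting sodium or particle attachment, is what we would assume it leaves alone. With nanobody–penetratin conjugates that assumption can fail: plain nanobody reduces binding even to nominally receptor-negative cells, probably because the protein contributes to nonspecific contacts. For an affibody this is only a suspicion, but it would exaggerate the target's role, whereas TPPO hides it. Blockable fluorescence cannot be assumed to be even a minimum for specific binding.

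Running the blocker alone, which exposes TPPO, would reveal nothing here, since there would be no tracer to displace. Instead, make a receptor knockout, and stain both lines with and without blocker, matching cell number, concentrations, time and temperature. If the knockout's signal holds steady, subtract as usual. If it falls, take that fall away from the fall on the parental cells, and report the remainder as an estimate, since the correction is unvalidated.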